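Dear student,

Can a clean measurement be wrong because of how it was taken? Neuroscientists recording pairs of rat hippocampal neurons with glass pipettes can find far fewer connections than optical methods reveal. Possibly the approaching pipettes leak ATP and GTP, silencing connections before recording starts. The traces look excellent throughout. Whenever a tool touches every living specimen, even the controls may be altered.

Now consider your plan.

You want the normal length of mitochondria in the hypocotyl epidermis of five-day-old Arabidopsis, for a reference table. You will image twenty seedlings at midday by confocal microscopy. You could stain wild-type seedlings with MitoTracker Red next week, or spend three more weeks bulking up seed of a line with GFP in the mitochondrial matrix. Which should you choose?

On the quicker route, you would describe undisturbed cells using only cells that you had treated. Such a disturbance repeats faithfully, so consistency cannot expose it. Your staining bath corresponds to the leaking pipette, and your crisp outlines to those excellent traces. The analogy cannot give the direction of error, but for this dye it is known to be upward, so your table could list inflated lengths as normal.

MitoTracker Red can make Arabidopsis mitochondria look larger and more elongated than protein markers do. Altered membrane potential or nonspecific binding might be responsible, though neither is proven. The dye can still reveal a strong treatment effect, but your question needs an absolute value. Wait for the GFP seed and image the seedlings unstained, keeping cell layer and light history constant. Average the seedlings' median lengths, and, because reporters can also affect shape, confirm the result with an outer membrane marker.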